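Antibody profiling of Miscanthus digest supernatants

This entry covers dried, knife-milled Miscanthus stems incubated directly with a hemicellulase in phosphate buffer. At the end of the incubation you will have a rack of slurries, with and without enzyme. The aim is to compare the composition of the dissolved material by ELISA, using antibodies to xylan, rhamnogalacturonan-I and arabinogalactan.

Most people reach for the 95 °C block. With un-pretreated grass, five minutes there can cost much of the soluble arabinogalactan and rhamnogalacturonan-I signal, probably through precipitation of protein-bound glycans. Work cold instead.

1. Stand the slurries on ice for 5 minutes to slow digestion.
2. Remove solids at 4,000 × g for 15 minutes at 4 °C, then use a low-binding 0.2 µm filter. Keep the filtrate cold, since dissolved proteins can still precipitate on heating.
3. Snap-freeze single-use aliquots and hold them at −80 °C, because the enzyme remains functional.
4. Assay total sugar in one. Thaw others on ice and dry down 50 µL at 6 µg/mL glucose equivalents per well to equalize loading.
5. Run enzyme-only blanks and replicate heated and unheated no-enzyme controls. Evidence across buffers is thin, so permit heating only where these controls agree.
6. Check for digestion during drying by coating substrate-spiked control with and without enzyme. If the signal drops, measure that substrate from heated aliquots, and pectins and arabinogalactans from unheated ones.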